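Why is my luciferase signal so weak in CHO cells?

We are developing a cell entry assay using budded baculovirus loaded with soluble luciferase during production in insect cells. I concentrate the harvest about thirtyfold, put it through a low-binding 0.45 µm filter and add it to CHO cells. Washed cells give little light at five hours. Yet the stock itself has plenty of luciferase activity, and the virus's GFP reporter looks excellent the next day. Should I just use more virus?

You get this pattern when particles lose their free protein but remain able to deliver DNA. Filtering concentrated baculovirus can do that, even with a membrane like yours. The presumed mechanism is damage to the loose envelope. Released luciferase would still work in the tube and the genome would still produce GFP, so both your checks would pass.

Before raising the dose, make a fresh batch in a different order. Clarify for 10 minutes at 4,000 × g, and use your 0.45 µm filter (PVDF) on the dilute supernatant. Then pellet for 90 minutes at 80,000 × g in sterile tubes, resuspend gently in ice-cold sterile PBS and leave the concentrate unfiltered. Rely on aseptic technique, culture a sample and discard contaminated batches.

The evidence for this effect is limited and concerns fluorescent cargo, so check its size with luciferase. Filter part of the new concentrate, titre both portions and apply equal, non-saturating transducing units per cell. Less light from washed cells at five hours, with matching GFP at 24 hours, points to the filter.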